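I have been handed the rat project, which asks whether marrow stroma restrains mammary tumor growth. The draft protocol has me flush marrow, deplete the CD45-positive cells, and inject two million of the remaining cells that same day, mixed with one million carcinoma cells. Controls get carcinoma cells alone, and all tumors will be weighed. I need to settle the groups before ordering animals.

Two stromal cells per tumor cell is high enough to hide suppression. In mouse melanoma, the effect can be clear at one per ten, slight at equal numbers, and absent at two per tumor cell. I will keep the million carcinoma cells and make 100,000 stromal cells my main comparison. Results vary between laboratories, and rats may differ, so I will check ratios of 0, 0.1, 1, and 2 myself. If a high dose does nothing, my next move is to use less stroma.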